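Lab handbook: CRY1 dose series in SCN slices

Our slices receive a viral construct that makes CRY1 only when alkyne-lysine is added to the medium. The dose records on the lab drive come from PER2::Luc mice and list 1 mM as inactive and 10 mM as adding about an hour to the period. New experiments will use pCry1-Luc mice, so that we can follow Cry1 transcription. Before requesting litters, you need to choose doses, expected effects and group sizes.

Most people would start by copying the old effects into a power calculation and dropping 1 mM. That risks underestimating the response and discarding a working dose. PER2::Luc alters a binding partner of CRY1, while pCry1-Luc leaves it native and appears more sensitive to induction.

1. Write down which protein each reporter modifies. If it is the one you manipulate, or a partner, move your best estimate as well as widening its range. Matching baseline periods do not show matching sensitivity.

2. Add a provisional 0.7–1 h to the old effects between 1 and 10 mM. This step matters most. Expect nearly two hours at the top dose and close to one at the bottom. Multiplying would wrongly leave a null effect at zero.

3. Keep 1 mM and power for a discounted effect, because the adjustment is uncertain. For two comparisons against vehicle at 80% power, use about 19 × (SD/effect)² + 1 slices per group. Assuming 0.6 h for both effect and SD gives 20.

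4. Pilot both lines with one virus batch. This separates line from batch and refines both inputs. The SD could plausibly be anywhere from a third of an hour to an hour.

5. Cut about 25% extra slices for 10 mM and include an intermediate dose. Expect amplitude to fall by about half at the top dose, leaving some slices without a measurable period. Report every exclusion.

6. Confirm that lengthening lasts several cycles, reverses on washout and appears in a second readout, such as calcium, in the same slices. A fixed reporting delay can shift phase but cannot change steady-state period.

These figures rest on limited evidence, and the fusion has not been shown to cause the difference. Replace them with your pilot values, and recalibrate for other tissues or perturbations.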